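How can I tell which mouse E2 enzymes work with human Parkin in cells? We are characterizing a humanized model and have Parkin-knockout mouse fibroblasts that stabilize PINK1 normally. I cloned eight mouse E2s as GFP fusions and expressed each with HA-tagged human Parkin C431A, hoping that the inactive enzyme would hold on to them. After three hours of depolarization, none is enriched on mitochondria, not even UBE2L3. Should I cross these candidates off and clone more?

Keep your candidates, because true partners can stay diffuse in this setup. HA-C431A cannot deposit the ubiquitin that PINK1 turns into more docking sites, so little of it reaches mitochondria, and its E2 contacts are brief.

The decisive change is to make both proteins multivalent. A self-associating tag, even dimeric GST, lets dead Parkin accumulate through phospho-ubiquitin binding, probably because each docked molecule brings partners along. Clustered Parkin can then hold an oligomeric E2 through several contacts at once.

1. Fuse Parkin C431A to the oligomeric Ash tag. Keep the mutation, which blocks ubiquitin transfer.
2. Verify recruitment in your fibroblasts, since the evidence comes from overexpression in one cell line. Compare wild type and C431A with both HA and Ash, including vehicle controls. Ash-C431A should translocate, while adding A320R should prevent it. Score over 100 cells in each of three experiments. A Phos-tag gel can confirm Parkin phosphorylation.
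3. Fuse each E2 to tetrameric Azami-Green, avoiding the monomeric version. Retain the catalytic cysteine, because loaded ubiquitin stabilizes binding. Remove any transmembrane anchor, which could distort organelles.
4. Coexpress each fusion with Ash-C431A, and image with a mitochondrial marker before and after depolarization. Some E2 fusions are nuclear or punctate from the start, so spots alone are insufficient.
5. For each cell, divide the green intensity overlapping the mitochondrial marker by the total green intensity. Look for an increase after treatment.
6. Run Azami-Green alone and binding-defective UBE2L3 F63R. Neither should be recruited.
7. Test the hits for function. Verify that each E2 loads ubiquitin, then assay ubiquitination of isolated damaged mitochondria with active Parkin across tenfold enzyme dilutions.

That last step matters because foci demonstrate only binding, and some recruited E2s support little ubiquitination. Recruitment of the Ash fusion also does not establish normal kinetics or restored mitophagy.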